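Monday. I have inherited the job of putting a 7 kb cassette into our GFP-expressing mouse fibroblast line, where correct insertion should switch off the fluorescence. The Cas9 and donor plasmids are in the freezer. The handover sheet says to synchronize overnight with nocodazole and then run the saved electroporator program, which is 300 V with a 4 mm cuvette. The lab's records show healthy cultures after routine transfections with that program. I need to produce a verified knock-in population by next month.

Those healthy cultures were never arrested, so they cannot vouch for this protocol. A night in nocodazole leaves fibroblasts much easier to kill with a pulse. Lost microtubules or mitotic stress might explain it, though neither cause is established. I should expect to lose most cells at 300 V and keep most at 250 V, so voltage is my first decision.

I will add 0.7 µg/ml nocodazole at 6 pm and harvest at 9 am. Running much past 15 hours costs viability, and cutting it short can leave fewer cells after selection.

Each cuvette gets two million cells and 20 µg plasmid in 250 µl Opti-MEM. I will ethanol-wash the DNA and bring it to about 2 µg/µl, since clean, concentrated preparations help cells survive large plasmids.

My starting program is two 10 ms square pulses, 10 seconds apart, at 250 V, or 625 V/cm. I will bracket it with 225 and 300 V. Next-day survival is the live pulsed count divided by the live count from an equally seeded, arrested, unpulsed sample. The setting with the most live transfected cells wins.

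Do I need the arrest at all? It buys little knock-in, whereas drug in the cuvette may give around four times the apparent rate without drug. I will therefore also pulse untreated cells at 300 V with 7 µl of 2.5 mg/ml nocodazole in 250 µl total. That makes 70 µg/ml, intentionally a hundred times the culture dose. They go into drug-free medium, which I will change after 15–18 hours.

The evidence comes from a single reporter line and other labs' experience is mixed, so a parallel cuvette gets 7 µl DMSO to show whether it helps here.

After puromycin enrichment, I will score fluorescence around day ten. Large deletions could also turn cells dark, and resistance can persist without targeting, so I will finish by amplifying and sequencing both junctions.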